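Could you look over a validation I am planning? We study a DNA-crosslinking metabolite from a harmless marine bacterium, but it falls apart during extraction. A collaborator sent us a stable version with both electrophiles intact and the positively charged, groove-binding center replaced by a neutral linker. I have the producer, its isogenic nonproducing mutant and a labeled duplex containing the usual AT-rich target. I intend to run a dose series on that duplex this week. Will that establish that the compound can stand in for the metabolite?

A faint band on that duplex could lead you to call the compound weak when it actually crosslinks other sites very well. Raising the dose until the band looks convincing could then lead you to approve a reagent with the opposite specificity.

Your charged center probably does two jobs. It draws the metabolite into the AT-rich minor groove, and it keeps it away from sites where guanine amino groups protrude. With both effects gone, the scaffold's own preferences take over, and your usual target could fall far behind. Here is what I would do.

1. Order matched variants of your duplex, which is the most valuable change you can make. Put GC pairs at the center, the reacting positions and the flanks, one and two at a time, since a single change may be tolerated. Avoid overlapping sites, which inflate yields.
2. Expose every variant to the analog, the producer and the mutant control. Keep the pH as similar as you can.
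3. Find each agent's best substrate and choose an exposure that does not saturate it. Run denaturing gels and calculate crosslinked signal divided by crosslinked plus uncrosslinked signal.
4. Order the duplexes separately for each agent, because a culture and a pure compound deliver different doses.
5. Heat the samples to depurinate them, cleave with piperidine and map the fragments on a sequencing gel. Include apparently negative samples, since they may be modified on just one strand.
6. Check that the intact crosslinked duplex gains the predicted mass, though an isomer would also pass.

Use the analog only if it reproduces the metabolite's ranking and reacting bases and avoids the same sites. I cannot promise a reversal, as the precedent is slim and does not separate the linker's effect from assay conditions. Your panel will show whether it happens here.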